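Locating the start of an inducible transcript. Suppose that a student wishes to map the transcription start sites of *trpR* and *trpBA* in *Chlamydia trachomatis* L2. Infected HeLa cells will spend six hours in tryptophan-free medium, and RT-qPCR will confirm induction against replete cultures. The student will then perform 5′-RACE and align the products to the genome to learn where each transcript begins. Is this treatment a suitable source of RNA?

The measurement here concerns only the 5′ ends of transcripts, so the treatment has just one job, which is to turn their promoters on. Tryptophan withdrawal does this well, increasing *trpRBA* expression on the order of a hundredfold within six hours.

More care is needed when the question is whether a transcript loses its downstream portion. Withdrawal alone does not reduce the 3′:5′ ratio of *ytgCR*, although indolmycin and interferon-gamma do. In that kind of experiment, starvation markers cannot support a negative finding, and a parallel culture with 120 µM indolmycin in the depleted medium is called for. Start-site mapping draws no inference about polarity. Induction is itself the response required, and it is measured directly.

The student should therefore extract RNA, remove genomic DNA, verify induction, and carry out 5′-RACE with nested gene-specific primers. As usual, ends that recur in independent preparations deserve the most confidence, and processed ends should be distinguished from true starts. Tryptophan-free medium alone is the appropriate treatment, and the work should proceed as designed.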